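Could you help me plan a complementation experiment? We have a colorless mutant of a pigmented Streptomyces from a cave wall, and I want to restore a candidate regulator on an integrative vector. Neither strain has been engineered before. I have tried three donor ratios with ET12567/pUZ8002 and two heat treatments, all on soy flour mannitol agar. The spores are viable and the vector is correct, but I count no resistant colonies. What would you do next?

I would compare agars before adjusting anything else. All your attempts share one medium, and soy flour mannitol can give no exconjugants from a strain that mates readily on another.

1. Prepare casein starch agar: per liter, 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, pH 7. Pour your current medium too, adding 10 mM MgCl₂ to each.

2. On both, test your donor, S17-1 and a plasmid-free negative control. Unmethylated DNA helps only against recipients that restrict methylated DNA. Otherwise S17-1 may be better by an order of magnitude or more.

3. Mate 10⁸ heat-treated, pregerminated spores with 10⁷–10⁸ washed donors for 14–20 hours at 30 °C, then apply selection.

4. Allow at least ten days. Transfer even glossy, sporeless latecomers to selective plates lacking added magnesium and calcium, because these salts can reversibly alter appearance. Judge pigment afterward.

5. Verify both integration junctions and loss of the unoccupied site.

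Support for these rankings is limited, so let your own counts choose the combination.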